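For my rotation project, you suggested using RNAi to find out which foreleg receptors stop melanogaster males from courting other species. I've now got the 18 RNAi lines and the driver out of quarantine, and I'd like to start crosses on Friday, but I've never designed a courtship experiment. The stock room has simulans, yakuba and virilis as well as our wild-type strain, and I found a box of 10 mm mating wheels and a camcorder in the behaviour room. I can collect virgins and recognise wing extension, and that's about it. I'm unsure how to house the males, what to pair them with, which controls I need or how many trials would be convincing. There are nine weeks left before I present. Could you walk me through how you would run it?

I would screen all 18 lines against simulans females, then spend the remaining time confirming the best two or three. On Friday, cross about eight driver virgins to four males of each RNAi line at 25°C. Also cross the driver to the RNAi library's background strain as your main control. Turn the parents onto fresh food every three days, and expect offspring from day ten. If Gr32a is among your lines, it is your best candidate positive control, since its loss increases courtship of other species.

Collect males within a few hours of eclosion, selecting against any balancers, and house them singly in food vials for four to seven days on a 12:12 light cycle. Keep virgin females in groups. Test during the first few hours after lights on, loading by aspirator because CO2 disrupts courtship. Film one pair per chamber for ten minutes, with controls in every session. Wash and thoroughly air the wheels between runs, avoiding ethanol on acrylic.

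Use the first two weeks to practise. Wild-type males should court their own females vigorously and simulans much less. If they court simulans heavily, screen with virilis instead. Check that you can see wing extension with the whole wheel in frame. Code the videos so you score blind, recording whether each male extends a wing, how soon and for how long.

In weeks three to five, test 15 to 20 males per line across at least three days, which will reveal large effects. Compare each line with the control using Mann-Whitney tests on wing extension time, with a false discovery rate correction. Recross promising lines immediately.

In weeks six to eight, retest those with about 30 males per genotype, including both driver-only and RNAi-only controls. A convincing hit exceeds both. Add melanogaster females to check normal courtship, and the other species to test specificity. Keep week nine for analysis. If nothing appears, try stronger knockdown at 29°C with matched controls, remembering that a negative RNAi result does not exclude a receptor.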